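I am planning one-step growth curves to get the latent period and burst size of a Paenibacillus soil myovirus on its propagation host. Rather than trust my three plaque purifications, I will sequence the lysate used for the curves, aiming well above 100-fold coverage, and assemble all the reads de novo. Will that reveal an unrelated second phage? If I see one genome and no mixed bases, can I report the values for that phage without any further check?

Yes, a stock with that result can be treated as one phage. And yes, two unrelated phages assemble separately when each has more than 100-fold coverage. The effort is justified, because three purifications have failed to guarantee a single phage among soil myoviruses grown on a field isolate identified as Paenibacillus larvae.

Examine every well-covered contig, including any you were not expecting, and look at the reads wherever the assembly seems doubtful. A scarce or closely related contaminant might go unseen, so use PCR to identify sparse plaques if you later try another host. Your present curves need no such addition.

Should a second genome or mixed bases appear, label the kinetics as those of a mixture. The first thing to try is regrowing each member from a plaque that tests positive for its genome alone, using a host that carries neither. Verify those stocks and repeat the curves.

If the assembly is clean, report the latent period and burst size for your phage with no extra purity test.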